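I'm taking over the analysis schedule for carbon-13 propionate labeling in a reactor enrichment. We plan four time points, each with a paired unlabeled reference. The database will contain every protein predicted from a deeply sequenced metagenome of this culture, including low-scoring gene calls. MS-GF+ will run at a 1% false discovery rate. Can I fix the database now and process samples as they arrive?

People might fear that late samples will be too heavy to identify, but the paired unlabeled references cover that.

Keeping every prediction does give me pause, since extra candidates can capture assignments meant for others. With de novo peptide predictions, same-mass errors outscore correct sequences and cause losses that later filtering cannot repair. Hence the advice to admit only Casanovo scores above 0.99.

Those errors get past decoy control because they were fitted to the spectra being searched. My predictions come from DNA and owe nothing to the spectra. A spurious gene call matches by chance, much as a decoy does, which is the very case that target-decoy searching handles.

I'll fix the database now, low-scoring calls included, search each time point at 1% as it arrives, and quantify incorporation as usual.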